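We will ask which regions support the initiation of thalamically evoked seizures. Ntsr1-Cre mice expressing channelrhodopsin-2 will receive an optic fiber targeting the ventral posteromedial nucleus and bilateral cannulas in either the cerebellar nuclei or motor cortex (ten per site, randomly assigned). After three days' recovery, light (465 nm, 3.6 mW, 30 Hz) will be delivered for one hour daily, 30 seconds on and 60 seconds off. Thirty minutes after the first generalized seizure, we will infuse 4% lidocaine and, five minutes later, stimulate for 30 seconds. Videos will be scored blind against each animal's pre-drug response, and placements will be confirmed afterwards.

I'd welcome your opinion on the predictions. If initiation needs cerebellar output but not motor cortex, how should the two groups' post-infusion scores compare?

The natural prediction is that scores will fall sharply after cerebellar lidocaine, with seizures absent or much milder, while mice infused in motor cortex will seize at about their pre-drug severity. Five minutes is well within lidocaine's period of action.

That reading could be undone if heating, tissue damage or postictal suppression left the circuit unable to seize again, since any of these would resemble a drug block. However, 3.6 mW delivered in pulses with minute-long rests should warm tissue by roughly a degree at most, too little to injure it. More decisively, both randomized groups share the fiber, stimulation schedule and 30-minute wait. A circuit disabled by that procedure would fail in the motor cortex group too, so continued seizures in those animals would show that a second seizure can still be evoked.

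The prediction therefore holds. With placements confirmed, expect a large drop from baseline in the cerebellar group and little or none in the motor cortex group.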